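At some sites in the genome, the protein MPP8 accumulates just as HUSH, the silencing complex it is used to track, departs. MPP8 can bind independently, so reading it as HUSH assigns the complex a signal from another source.

In seawater DNA, counts of the gene phnJ can likewise suggest far more carriers of a pathway than a required partner gene does, probably through matches to other genes. The common pattern is a proxy that reports more than its target.

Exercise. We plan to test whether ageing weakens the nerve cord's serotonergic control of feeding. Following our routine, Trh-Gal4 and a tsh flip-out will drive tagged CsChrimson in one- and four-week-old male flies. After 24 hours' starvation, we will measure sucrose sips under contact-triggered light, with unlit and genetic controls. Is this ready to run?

Solution. Our proxy is tsh, representing the cord as MPP8 represents a complex and phnJ a pathway. If it also admits brain neurons, ageing in the brain could be mistaken for ageing in the cord, and none of these controls would reveal it.

The plan needs an imaging step. This genotype can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) brain cells, with the SEL cells placed like known sugar-responsive neurons. Co-stain the tag and serotonin, and count both clusters in several flies at each age. Until the groups are tested separately, ascribe longer sips to cord, SEL and PLP neurons jointly.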